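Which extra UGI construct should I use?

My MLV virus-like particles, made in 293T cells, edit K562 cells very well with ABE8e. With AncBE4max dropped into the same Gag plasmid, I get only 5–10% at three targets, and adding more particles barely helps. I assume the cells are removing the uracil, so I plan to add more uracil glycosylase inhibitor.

Blaming repair now could mistake an editor shortage for a cellular barrier. Native Gag codons can limit how much fusion gets made. Speedy ABE8e may cope with that, and poorly filled particles could saturate uptake, explaining your plateau.

First, give the fusion's Gag human-optimized codons, keeping the protein and helper unchanged. Make both preparations together, measure Cas9 per p30 by ELISA, and compare your targets at equal doses. Cargo may about double. If editing follows, supply was limiting. Whether this beats extra inhibitor is unknown, so revisit repair if only cargo improves.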